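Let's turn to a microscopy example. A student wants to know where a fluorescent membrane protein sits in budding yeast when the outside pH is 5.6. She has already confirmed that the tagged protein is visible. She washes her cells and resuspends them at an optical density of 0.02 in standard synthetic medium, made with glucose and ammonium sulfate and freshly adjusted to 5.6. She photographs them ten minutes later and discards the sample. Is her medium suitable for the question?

Most of you would simply set the pH and use the ordinary medium, and here you would be right. When would that fail? It fails when a culture grows dense over many hours, consuming enough ammonium to acidify its surroundings. That is when you replace half the ammonium sulfate with urea and add a weak buffer.

Now look at her numbers. A very thin suspension, sitting for ten minutes, consumes almost no nitrogen and releases too little acid to matter. She should keep her recipe, mount the cells and take her pictures.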